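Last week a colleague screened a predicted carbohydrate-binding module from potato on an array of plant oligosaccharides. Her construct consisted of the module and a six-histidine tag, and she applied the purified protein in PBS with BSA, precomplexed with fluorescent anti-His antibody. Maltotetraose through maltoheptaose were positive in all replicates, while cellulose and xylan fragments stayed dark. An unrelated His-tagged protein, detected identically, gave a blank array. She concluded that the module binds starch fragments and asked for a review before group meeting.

Her conclusion is sound. Maltodextrin hits are suspect when a protein is fused to maltose-binding protein, because that tag binds them itself and can remain bound even in 10 mM maltose. Such fusions call for maltotriose as a competitor. Her construct carries only six histidines, which form no maltodextrin-binding site, so that explanation does not apply. Adding maltotriose to her screening buffer would risk suppressing the very interaction she wants to measure.

The ordinary checks are enough. The replicates agree, several related structures are positive, and the blank control argues against binding by the antibody or the histidine tag. The dark cellulose and xylan fragments also argue against general stickiness.

She should subtract local background, average the replicates, and plot intensity against chain length with the spread and the control shown. She can then present the module as binding malto-oligosaccharides under these conditions. Spot brightness depends on printing density and antibody clustering, so any affinity she wishes to quote should come from a solution measurement such as calorimetry. The screen can be presented as it stands.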